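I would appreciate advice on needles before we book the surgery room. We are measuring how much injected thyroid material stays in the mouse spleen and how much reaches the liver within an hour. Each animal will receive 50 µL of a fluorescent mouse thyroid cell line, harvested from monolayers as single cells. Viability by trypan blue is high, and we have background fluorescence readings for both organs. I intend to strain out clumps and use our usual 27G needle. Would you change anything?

Keep your usual setup. Size matters when cut thyroid tissue must persist in the spleen, where fine mincing probably destroys follicles and their capillaries. That work calls for roughly 0.7 mm pieces and a 20G needle, checked locally because success varies among labs.

Your cells come from monolayers and have no such structures to preserve. Strain them, resuspend gently just before loading, and inject slowly through the 27G needle. Check viability in a spare aliquot passed through the same gauge, then measure both organs at one hour. A wider needle would only add bleeding risk.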